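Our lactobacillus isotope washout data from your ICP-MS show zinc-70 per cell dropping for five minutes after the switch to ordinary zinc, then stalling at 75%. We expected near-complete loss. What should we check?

Check first whether the early drop is just surface zinc. The likeliest explanation is that about 25% exchanges quickly from the cell wall, while the rest is inside, bound to proteins and ribosomes. Cells with no zinc surplus have little reason to export it, so the plateau may well be real. Wash time-zero and later samples twice with cold buffer containing 1 mM EDTA, then once without. If the drop disappears, it was surface label.

Next, check that the cells are energized. Growth alone should halve zinc-70 per cell with each doubling, so a long plateau suggests they aren't dividing. Repeat in warm, fresh medium with glucose, watch the pH, and follow two or three doublings. Calculate cell-associated zinc-70 per mL of culture too, to separate release from dilution by growth.

Released label could also be going back in if the chase is weak or the loading medium carried over. Wash before switching, and compare your present zinc concentration with five times more, provided growth is unaffected. If total zinc per cell soars while label loss slows, the chase is probably overloading the cells, so lower it instead.

On the measurement side, send us unlabeled cells, a digest blank and the chase supernatants. Ordinary zinc contains about 0.6% zinc-70, and chlorine species can interfere at mass 70, so avoid HCl in the digests. We can use zinc-66 to correct for natural abundance and check that the lost label turns up in the medium.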